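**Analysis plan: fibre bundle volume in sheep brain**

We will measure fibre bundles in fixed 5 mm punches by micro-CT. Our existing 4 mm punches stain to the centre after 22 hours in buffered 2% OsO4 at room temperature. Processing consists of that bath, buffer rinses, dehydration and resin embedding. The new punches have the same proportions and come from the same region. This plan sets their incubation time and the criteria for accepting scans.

**Rationale.** Scaling a whole staining schedule by thickness becomes unreliable when it includes a separate potassium ferrocyanide bath. That reagent can draw osmium out of the exterior before the core has been treated, so it needs its own timing. Our punches pass from osmium through rinses to dehydration and never meet ferrocyanide. The only staining time to set is that of osmium penetration, for which the usual square law is appropriate.

**Incubation.** We will use t₂ = t₁(x₂/x₁)², where t is time and x is depth to the centre. This gives 22 × (2.5/2)², or about 34 hours. Concentration, temperature and the ratio of solution to tissue will stay the same.

**Acceptance.** Because the estimate is approximate, we will scan the first punch and plot absorption against depth before processing the rest. An unstained centre will be read as incomplete penetration, and the incubation will be extended.

**Measurement.** In fully stained punches, we will segment the bundles and report their volume as a fraction of tissue volume for each animal.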